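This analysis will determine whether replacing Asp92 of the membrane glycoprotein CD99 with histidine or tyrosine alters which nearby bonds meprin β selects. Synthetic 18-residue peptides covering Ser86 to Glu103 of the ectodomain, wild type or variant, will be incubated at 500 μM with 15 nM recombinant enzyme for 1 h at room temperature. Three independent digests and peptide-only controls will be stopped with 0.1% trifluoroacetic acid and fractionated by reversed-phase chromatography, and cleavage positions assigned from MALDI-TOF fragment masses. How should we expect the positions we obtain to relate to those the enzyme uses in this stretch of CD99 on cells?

I start with what the enzyme meets in each setting. In the tube it meets a flexible chain and reads a few residues on either side of a bond, strongly preferring an acidic residue immediately after the cut. On a cell it meets the same sequence tethered to a membrane. If that stretch were buried in a folded domain, the peptide would expose bonds that are normally hidden. But the CD99 ectodomain is rich in glycine, proline and charged residues and is largely disordered, so there is little structure to lose. The stretch also lies roughly 20 to 35 residues from the membrane, which should leave it within reach, and Asp92 has enough flanking sequence in the peptide to fill the active site.

Sugars are the more credible difference. CD99 is O-glycosylated, and a glycan on a nearby serine could slow cleavage at an adjacent bond. To change the map outright, it would have to block that bond on nearly every molecule. Since meprin β does shed cellular CD99, I think a change in the relative use of sites is likelier than a different set of sites.

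Then I follow the peptide through its hour. There are about 33,000 substrate molecules per enzyme, so complete digestion requires roughly nine turnovers per second. A good substrate could be extensively cut, and some products cut again, whereas on a cell only the cut nearest the membrane defines the remaining stub. That affects which products dominate, but they still mark susceptible bonds.

I expect the peptide positions to be a good guide to those used in this stretch on cells, with cuts mainly just before the clustered aspartates. D92H and D92Y should lose or weaken the cut before residue 92 while retaining cleavage at neighbouring acidic sites. I would trust the positions, without treating MALDI peak heights as their frequencies on cells.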